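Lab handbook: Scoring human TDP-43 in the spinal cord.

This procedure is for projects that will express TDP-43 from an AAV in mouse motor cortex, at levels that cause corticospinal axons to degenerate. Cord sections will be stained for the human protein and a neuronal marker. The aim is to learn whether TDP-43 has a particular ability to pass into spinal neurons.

A quick comparison with reporter-only mice could credit TDP-43 with labeling that depends on axon destruction. When AAV-delivered P301L tau destroys the mouse lateral perforant pathway, a co-injected reporter appears in target neurons. Whether the corticospinal tract behaves likewise has to be tested.

1. Inject GFP and TDP-43 vectors together. GFP alone, at any dose, tests only undamaged axons.
2. Compare with GFP plus a harmless vector. Match GFP dose, total particles, capsid, promoter and timing so that these cannot explain a difference.
3. Measure cortical neuron survival and terminal loss, because labeling must be read against damage.
4. Score spinal cell bodies for GFP. Labeling mainly with degeneration reveals a nonspecific route, though not how it works. Similar labeling in both groups suggests spillover or transfer from intact axons.
5. If only TDP-43 appears, probe those neurons for transgene RNA, since GFP may simply be harder to detect. Transcripts point to vector transfer. Their absence favors protein uptake, provided weakly transduced neurons test positive.
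6. Whenever GFP appears downstream, record the TDP-43-positive cells but exclude them as evidence of specific propagation.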